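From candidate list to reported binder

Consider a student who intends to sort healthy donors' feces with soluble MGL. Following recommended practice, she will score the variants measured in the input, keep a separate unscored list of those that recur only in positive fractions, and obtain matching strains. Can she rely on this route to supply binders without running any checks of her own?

She can rely on it to preserve leads, but each strain needs testing. In these sorts, even apparent contaminants can match specific binders, yet one variant can match both a binding and a non-binding species. A culture assay settles the matter for the strain as grown, without showing that it was sorted or inhabits a donor. She should therefore keep her list, stain pure cultures of every matching species in buffer with 2 mM CaCl₂, and report as binders those blocked by 100 mM GalNAc and, separately, by 10 mM EGTA.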